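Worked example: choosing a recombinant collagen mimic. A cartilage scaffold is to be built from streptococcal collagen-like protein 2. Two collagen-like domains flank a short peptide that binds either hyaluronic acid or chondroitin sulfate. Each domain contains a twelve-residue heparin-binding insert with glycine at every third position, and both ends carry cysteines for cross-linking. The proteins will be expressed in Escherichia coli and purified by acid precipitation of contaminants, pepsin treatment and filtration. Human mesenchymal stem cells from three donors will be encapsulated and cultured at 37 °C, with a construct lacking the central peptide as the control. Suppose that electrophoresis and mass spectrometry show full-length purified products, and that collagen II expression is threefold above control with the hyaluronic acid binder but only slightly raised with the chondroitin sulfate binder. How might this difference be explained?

A newly encapsulated cell meets nearly the same surroundings in each gel, including heparin-binding inserts. Over hours to days it secretes hyaluronic acid, followed by increasing amounts of sulfated proteoglycan as it differentiates. The central peptide influences which of these stays nearby.

One concern is that pepsin cut the exposed chondroitin sulfate binder during purification. Most molecules would need to be damaged to abolish its effect, and the full-length products exclude that.

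Full length does not establish folding, however, and this bacterial helix melts near 37 °C. Cells could therefore encounter partly loosened chains. To explain the difference, one central peptide would have to destabilise the scaffold much more than the other. Both interrupt identical flanking domains, cross-linking holds the chains together, and short binding peptides need no triple helix to function. Differential unfolding is thus a less likely explanation, which circular dichroism could check.

The shared heparin-binding inserts may also capture some chondroitin sulfate through charge. This could reduce the extra benefit of a dedicated binder, although it would not invalidate the comparison.

The likeliest explanation is a real difference in the matrix retained around the cells. The hyaluronic acid binder holds an early secreted polymer where it can engage CD44, organise aggrecan and support SOX9-driven collagen II expression. The chondroitin sulfate binder captures a ligand that accumulates later, signals less directly and may already be partly retained by the control. Differences in peptide affinity could contribute, and CD44 blockade with measurement of retained hyaluronic acid would test the proposed mechanism.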